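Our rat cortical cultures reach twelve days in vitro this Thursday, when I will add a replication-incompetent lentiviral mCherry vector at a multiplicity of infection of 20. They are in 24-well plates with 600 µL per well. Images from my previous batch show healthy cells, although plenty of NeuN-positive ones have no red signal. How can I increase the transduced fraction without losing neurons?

Many of those negative neurons were probably shielded by the hyaluronan they had secreted, whose meshwork can be too fine for the vector. Repeating the same addition would leave it intact, so digest it with hyaluronidase as you transduce.

On Thursday, dissolve bovine testicular hyaluronidase to 90 U/mL in complete medium. For 5 mL, the milligrams required are 450 divided by your lot's U/mg. Leave 400 µL in each well, less the vector volume, then pipette in 200 µL of warm enzyme and your vector. You need neither a preincubation nor a wash. Let a full 48 hours pass before feeding.

This gives 30 U/mL, which may gain you something like twenty percentage points without an evident rise in death. Resist going higher, since about three times that concentration can be harmful.

That estimate rests on few replicates, so include sister wells at 0 and 10 U/mL. Stain with propidium iodide and Hoechst three and seven days afterwards, and score mCherry among NeuN-positive cells on the seventh. Also compare neurites, because preservation of fine structure is unproven, and lower or drop the enzyme if they change.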